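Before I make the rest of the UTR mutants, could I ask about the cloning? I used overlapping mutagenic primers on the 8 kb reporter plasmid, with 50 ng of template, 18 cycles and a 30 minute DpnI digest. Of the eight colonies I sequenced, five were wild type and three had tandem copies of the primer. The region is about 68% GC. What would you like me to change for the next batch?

I'd switch to back-to-back, nonoverlapping primers. Overlapping primers can generate those tandem copies, and they amplify poorly, so surviving template accounts for many of your colonies.

Put the mutation at the 5' end of one primer, or split it between both, with about 20 matching bases at each 3' end. Use 1 to 5 ng of template in 25 µl with Q5, 0.5 µM of each primer and GC enhancer or 3% DMSO. Run 25 cycles of 98 °C for 10 seconds, the NEB calculator's annealing temperature for 20 seconds, and 72 °C for four minutes. Check for a clean 8 kb band, and try an annealing gradient if it's weak.

Digest with 10 to 20 units of DpnI for two hours at 37 °C, clean up, then phosphorylate and ligate with T4 PNK and T4 ligase, or use KLD mix. Carry a no-polymerase control through to transformation. It should give almost no colonies, and if it gives many, replace the DpnI.

Try two mutants first, picking three or four colonies each. Check the junction for missing bases and get whole-plasmid sequence for the keepers, since stray mutations could alter the reporter. If a mutant still resists, assemble a short synthetic fragment into the restriction-cut vector, which avoids amplifying the backbone.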